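Repeats that share one influential condition can agree closely and still give a false sense of security. A motor-coated bead held against a cellular track may pull the same way repeatedly, probably because the same motors stay in reach. If it carries opposing motors, letting it tumble and replacing it can make it pull the opposite way. All those earlier pulls described one placement.

**Exercise.**

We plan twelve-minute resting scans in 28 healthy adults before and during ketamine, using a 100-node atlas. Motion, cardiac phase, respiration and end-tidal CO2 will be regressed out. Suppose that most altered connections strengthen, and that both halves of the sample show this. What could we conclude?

**Solution.** The halves resemble successive pulls, and the noise model is the single placement. Their agreement cannot establish that ketamine strengthens coupling, since both probably retain drug-related artefacts.

As a particular fact about ketamine, physiological or tissue regression produces mainly increases, but removing noise found by independent component analysis (ICA) produces mainly decreases. A bead can be reoriented at random, whereas pipelines must be varied deliberately.

However good the recordings, add ICA noise components to the regression. Tabulate increases, decreases and overlap with and without them. Next, randomise the phases of each ICA and physiological regressor until it correlates with its original below 0.1 in magnitude, and add these to a tissue-signal model. If increases persist, regressor count does not explain the reversal.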